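Dear student,

An assay that depends on something getting through will understate its answer wherever the way is obstructed. Think of curli, a bacterial fibre that must be taken apart with acid before it gives a band on a blot. One round usually serves for cultures, but gut samples can need three, possibly because tissue remnants screen the fibres.

Or think of two cell populations grown on opposite sides of a fine filter. They may appear unable to pass lipid at a distance, although liquid moved directly from one to the other delivers it. The filter possibly retains the particles carrying it. In each case, a negative may say more about the intervening material than about the biology.

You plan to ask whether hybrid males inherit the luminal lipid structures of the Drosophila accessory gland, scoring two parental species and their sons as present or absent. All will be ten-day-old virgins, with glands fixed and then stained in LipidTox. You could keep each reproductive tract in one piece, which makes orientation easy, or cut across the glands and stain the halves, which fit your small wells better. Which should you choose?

In a complete tract, the gland wall stands where the filter or tissue remnants stood. It can bar dye in one species and admit it in a close relative. I don't know how a hybrid's wall behaves, but you could end up tracing the inheritance of permeability and calling it secretion.

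Choose the cut glands. As with the filter, the answer is to go around the obstacle, since harsher chemistry could dissolve your lipid. Check by transmitted light that secretion remains, image close to the cut, and include a known positive species to show whether the structures withstand handling. Any negative from an uncut tract stays unknown, however often repeated. Reserve "absent" for exposed contents that take up neither LipidTox at 1:50 nor LysoTracker Deep Red at 1:100, each given an hour, and that show no corresponding structures by differential interference contrast.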